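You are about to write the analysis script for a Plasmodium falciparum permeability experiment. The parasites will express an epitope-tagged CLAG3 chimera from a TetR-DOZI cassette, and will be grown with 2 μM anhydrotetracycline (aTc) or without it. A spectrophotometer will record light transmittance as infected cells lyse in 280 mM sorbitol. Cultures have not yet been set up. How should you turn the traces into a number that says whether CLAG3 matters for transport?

The usual calculation divides permeability without aTc by permeability with it, and its flaw is that any defect common to both cultures cancels. A line like this can be impaired on aTc and show no detectable further change after losing about 90% of the protein.

Start from the trace. Cells burst once enough sorbitol and water have entered, so higher permeability gives a shorter half-time, t. Define activity as A = 1/t, measured without inhibitor.

Let N be the unmodified parent's activity, and suppose for now that aTc does not affect it. Write the engineered line's activity on aTc as sN, where s is the share of normal transport that it retains. If withdrawal leaves a fraction r of that, activity off aTc is rsN. The usual ratio is rsN/sN = r, which holds no information about s. To recover s, you must measure N.

1. Culture the parent and the engineered line, each with and without aTc. Assay them at matched stages in at least three independent trials.
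2. Read the half-time from each trace and store its reciprocal unscaled.
3. Check whether the two parent cultures agree. If they do not, adjust the dose, or correct by pairing each arm with the identically treated parent.
4. For each arm, calculate relative activity as parent half-time divided by engineered half-time. This gives s on aTc and rs off it.
5. Divide the second value by the first to obtain r, and report all three with their uncertainty.

If s is close enough to one for your purpose, the +aTc arm can be the reference. If s is low, the arithmetic cannot say why. A native-protein blot against the parent and a second clone or tag-only line are sensible next checks. If r is near one, a knockout and paralogue transcript measurements can follow.

When s is low and r is near one, conclude that the line is impaired and that depletion had no detectable further effect. Do not infer that CLAG3 is unnecessary or that its abundance causes the gap.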